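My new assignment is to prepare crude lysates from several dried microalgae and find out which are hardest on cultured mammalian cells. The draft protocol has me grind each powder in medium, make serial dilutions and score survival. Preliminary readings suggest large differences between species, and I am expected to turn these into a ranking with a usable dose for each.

I must wash every powder while its cells are still whole. Dried-on material, possibly cultivation salts, can inflate toxicity from slightly to hundreds of times over, creating apparent species differences. After grinding, filtration will not remove it. So I will mix gently at 10% w/v in isotonic medium, pellet softly, remove the liquid and repeat, then resuspend and grind. I will titrate this against unwashed lysate and the saved liquids at equivalent doses. Toxic washes and a milder lysate that retains its protein and pigment would point to removable material.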